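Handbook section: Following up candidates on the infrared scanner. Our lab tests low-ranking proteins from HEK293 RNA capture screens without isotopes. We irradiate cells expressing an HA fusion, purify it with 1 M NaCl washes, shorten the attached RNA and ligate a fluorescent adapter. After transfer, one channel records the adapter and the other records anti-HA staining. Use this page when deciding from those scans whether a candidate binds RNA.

1. Scan entire lanes, including input, untagged, no-UV and known-binder controls. Cropping to the predicted mass hides minor forms that migrate elsewhere.

2. Check every UV-dependent adapter band against a sensitive HA scan before calling it contamination. Require both signals to be absent from untagged cells, since background can overlap by chance.

3. Box each species and divide its net adapter fluorescence by its own unsaturated HA fluorescence. Using whole-lane HA understates labeling twentyfold for a form comprising 5% of recovered protein.

4. Examine the no-UV lane. An HA band persisting there was not shifted by crosslinked RNA, but may still have arisen during extraction.

5. Exclude proteolysis before recording a subpopulation, particularly for smaller species. Fragments can carry most of the signal, so test whether the band builds up in standing lysate or fades with protease inhibitors.

6. Record a dark main band as "binding not detected." Fluorescence depends on ligation efficiency, so that form may still hold RNA.

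7. Repurify promising species under denaturing conditions for mass spectrometry. Evidence for minor binding forms is limited, and overlap cannot rule out a partner.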